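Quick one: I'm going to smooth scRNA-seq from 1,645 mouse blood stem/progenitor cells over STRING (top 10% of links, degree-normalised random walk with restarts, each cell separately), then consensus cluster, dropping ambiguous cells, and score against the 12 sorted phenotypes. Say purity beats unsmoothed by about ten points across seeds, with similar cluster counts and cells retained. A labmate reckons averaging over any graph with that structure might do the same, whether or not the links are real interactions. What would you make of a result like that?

Let's write down what the smoothing does. Each cell's expression vector is multiplied by the same gene-by-gene matrix, so nothing passes between cells, and the sorted labels never enter. To gain purity, that matrix has to strengthen differences between cell types relative to noise.

Now we give your labmate's idea its best case, keeping the graph but shuffling the gene names. Averaging still fills in zeros and lowers variance, so the data look cleaner. But a lineage marker is now mixed with unrelated genes, whose differences between cell types point in arbitrary directions. We shrink the signal along with the noise, and leak noise from abundant genes into informative ones. Generic averaging might tame a few extreme values or reweight genes helpfully, but it would have to deliver most of ten points, consistently, to explain this result. We would expect something nearer no change, or a loss.

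With high-confidence STRING links, neighbours often belong to the same complex or lineage programme and rise and fall together. Averaging then preserves their shared signal while their largely independent sampling noise cancels. That gives us a good reason for a sizeable gain, and it depends on which genes are connected.

We should also ask whether purity was bought by splitting into more clusters or discarding more difficult cells. Either can inflate it substantially, but your similar cluster counts and retention leave little room for that.

So we would read this as a real improvement in recovering the sorted phenotypes, most likely because the network carries relevant biology. To demonstrate that attribution, rerun the pipeline on gene-label permutations of the same graph, which should cluster around or below the unsmoothed score. We would credit functional relatedness rather than physical interaction specifically, since STRING also includes co-expression evidence.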